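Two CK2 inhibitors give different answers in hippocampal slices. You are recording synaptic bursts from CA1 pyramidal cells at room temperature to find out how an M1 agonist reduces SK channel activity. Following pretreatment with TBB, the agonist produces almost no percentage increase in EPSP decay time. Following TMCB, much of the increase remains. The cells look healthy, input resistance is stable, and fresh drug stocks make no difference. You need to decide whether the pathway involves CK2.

This pattern can arise when the inhibitors lengthen the EPSP by different amounts before recording begins. Both can slow decay, TBB roughly twice as much as TMCB, and TBB does so even with SK channels blocked. The more prolonged the EPSP, the less the agonist can add, even while it continues to inhibit SK current. Percentages conceal the unequal starting points, and input resistance need not change.

Settle the question by measuring SK current directly.

1. Pretreat separate slices for a minimum of one hour with vehicle, TBB (10 μM), TMCB (10 μM) or the PKC inhibitor Go6976 (100–200 nM).
2. Establish voltage clamp through a perforated patch, using a potassium-based pipette solution containing gramicidin (80 μg/ml).
3. Perfuse TTX (1 μM) and XE-991 (10 μM) to eliminate sodium and KCNQ currents.
4. Deliver a 100 ms pulse from −50 to +10 mV, and read the outward tail after the return to −50 mV.
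5. Take this reading before the agonist, during it, and after adding apamin (100 nM).
6. Compute the fraction of SK current left, F = (I_agonist − I_apamin)/(I_baseline − I_apamin), and compare each treatment against vehicle with confidence intervals.

If the agonist still removes about half the current in TBB, the EPSP result was no evidence that SK inhibition had been prevented. If only Go6976 brings F near 1, favor PKC. A partial CK2 role, or one restricted to spines, remains possible, and other receptors may use CK2.

Not every laboratory sees the same inhibitor effects, so confirm the cause in your own slices. Replot baseline time constants in milliseconds, then follow untreated cells through 20–30 minutes of inhibitor exposure. Repeat with apamin already present. If decay still lengthens, the drug acts outside SK channels, and its apparent block of the agonist cannot establish the mechanism.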